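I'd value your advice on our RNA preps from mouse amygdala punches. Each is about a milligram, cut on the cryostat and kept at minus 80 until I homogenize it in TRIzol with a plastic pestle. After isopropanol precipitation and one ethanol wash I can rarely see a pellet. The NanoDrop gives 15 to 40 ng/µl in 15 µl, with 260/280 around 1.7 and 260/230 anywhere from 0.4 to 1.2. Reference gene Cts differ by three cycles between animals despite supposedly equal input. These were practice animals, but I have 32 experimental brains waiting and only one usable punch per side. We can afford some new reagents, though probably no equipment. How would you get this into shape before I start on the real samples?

You're probably losing pellets and carrying over phenol and guanidine, which distort NanoDrop readings and make your inputs unequal. I'd switch to columns.

1. Keep punches frozen until they meet 300 µl TRIzol, then homogenize immediately and completely.
2. Use Direct-zol Microprep with on-column DNase, eluting in 15 µl. The cheaper alternative is precipitating with 15 µg GlycoBlue and washing twice in 75% ethanol.
3. Quantify with RiboGreen or Qubit if you can borrow a reader, then reverse transcribe equal amounts, around 50 ng.
4. Trial six practice punches, aiming for reference Cts within one cycle. Tenfold diluted cDNA should run 3.3 cycles later, and less suggests inhibition. If scatter persists, get RNA integrity checked.

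Then process the real samples in batches balanced across groups, keeping the other side frozen as insurance.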